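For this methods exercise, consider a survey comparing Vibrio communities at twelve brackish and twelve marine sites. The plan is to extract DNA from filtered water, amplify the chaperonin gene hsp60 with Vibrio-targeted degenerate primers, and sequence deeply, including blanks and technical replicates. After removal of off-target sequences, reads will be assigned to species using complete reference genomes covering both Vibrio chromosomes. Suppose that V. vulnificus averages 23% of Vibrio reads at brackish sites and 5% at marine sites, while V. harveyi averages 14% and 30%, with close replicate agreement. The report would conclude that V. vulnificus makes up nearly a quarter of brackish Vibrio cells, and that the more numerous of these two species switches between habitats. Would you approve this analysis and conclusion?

Let's trace what produces that 23%. A cell has to be caught, lysed, contribute its hsp60 copies, and have those copies amplified and assigned. Read share equals cell share only if species yield about the same number of reads per cell.

Contamination and sampling noise seem unlikely explanations, given the blanks, depth and close replicates. Off-target sequences are removed, and complete references should limit misassignment. But a constant difference in yield would repeat perfectly in every replicate.

Is there reason to expect one? The gene is often treated as single-copy, yet as I understand Vibrio genomes, some species carry a second copy on the smaller chromosome. I believe V. vulnificus is among them, though I am less sure of V. harveyi. References covering both chromosomes would assign both copies to the right species, and so count the same cell twice. Whether that happens depends on the degenerate primers recognizing the second copy.

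Would it be enough to matter? Suppose V. vulnificus contributes two copies and everything else one. Its brackish 23 becomes 11.5 against 14 for V. harveyi, or about 13% and 16% after renormalizing. At marine sites, the comparison becomes 2.5 against 30. V. harveyi would then lead in both habitats, and both the quarter and the switch would disappear. That is only an illustration, but any yield advantage above about 1.6-fold erases the brackish lead, and primer preference alone could supply that. Reversing the marine ranking would take a sixfold bias in the other direction.

The ratio between the species, however, shifts about tenfold across habitats, and a constant bias cancels from that comparison. I am fairly confident in that shift, provided it holds across sites.

I would approve reporting that V. vulnificus is relatively enriched in brackish water, but withhold both claims about cell numbers. To recover them, the authors should count the primer-compatible hsp60 copies in the genomes they already have and correct each species accordingly, then check the corrected yield on a mixture of known cell counts.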